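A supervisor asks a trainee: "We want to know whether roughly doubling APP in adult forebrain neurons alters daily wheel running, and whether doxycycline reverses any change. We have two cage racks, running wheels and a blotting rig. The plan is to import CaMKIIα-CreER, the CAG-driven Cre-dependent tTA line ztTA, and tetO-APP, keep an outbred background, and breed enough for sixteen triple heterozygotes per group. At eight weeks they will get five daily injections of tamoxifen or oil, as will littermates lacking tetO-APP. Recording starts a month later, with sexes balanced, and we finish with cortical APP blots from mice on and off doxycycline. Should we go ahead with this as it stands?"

The genetic logic is sound. Tamoxifen activates CreER in forebrain neurons, excision switches on tTA, and tTA drives APP until doxycycline is given. A month should allow the acute effects of tamoxifen to subside, and injected littermates lacking tetO-APP control for lingering effects and for tTA itself. Oil-treated triple heterozygotes reveal leak. An outbred background adds variance, but littermate comparisons and sixteen mice per group are reasonable for a large behavioral effect.

Nothing in this arrangement, however, sets APP at twice its normal level. Expression depends on the fraction of neurons that recombine, the amount of tTA produced and the responder's insertion site. From memory, common tetO-APP lines carry familial Alzheimer mutations and reach tenfold or greater expression with a direct CaMKIIα-tTA driver. Those figures would not transfer to ztTA, which could supply much less activator, and inducible recombination adds mosaicism. The outcome could plausibly range from almost no induction to far more than a doubling.

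Either extreme would defeat the experiment. Unchanged running would mean little if APP barely rose, while altered running under heavy overexpression would answer a different question. The final blots would expose the problem, but only after all the breeding and recording. With each transgene inherited from a heterozygous parent and segregating independently, one pup in eight is a triple heterozygote, so just two groups of sixteen require about 250 pups. That is a large commitment for two racks, whereas the first few litters could settle the matter with the existing blotting rig.

The risk of missing the intended dose is too high to proceed as written. After confirming that the responder encodes the intended form of APP, the laboratory should blot total cortical APP in a few triple heterozygotes given oil, tamoxifen, or tamoxifen followed by doxycycline, alongside littermates lacking tetO-APP. Full breeding should wait until this shows a roughly twofold, suppressible increase.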